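One measurement cannot separate substances that happen to share its value, so the expected substance is credited with the whole signal. For example, the protein LC3B runs faster on a gel once attached to lipid, but a soluble reaction intermediate can run alongside it, inflating the apparent yield. Spinning down the membranes distinguishes them by an unrelated property.

**Exercise**

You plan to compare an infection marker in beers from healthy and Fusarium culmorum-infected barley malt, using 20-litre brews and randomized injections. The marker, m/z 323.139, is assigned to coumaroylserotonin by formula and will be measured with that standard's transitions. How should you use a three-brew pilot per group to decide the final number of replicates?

**Solution**

A replicate calculation assumes that the pilot measures the right substance. Here the formula, like the fast band, accommodates more than one, and fragmentation supplies the distinction that centrifugation does for LC3B. However, tuning on the wrong isomer loses signal. The pilot could show mere noise, suggesting that no affordable experiment would detect a difference.

In such beer, the marker yields cinnamoyl at 131.05 instead of coumaroyl at 147.04, so its extra oxygen lies on the amine. Before the pilot, verify this in your extract and check that spiked standard elutes separately. Optimize 323.1 → 131.05 on that extract. Then calculate replication from the group difference and between-brew variance of those relative responses.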